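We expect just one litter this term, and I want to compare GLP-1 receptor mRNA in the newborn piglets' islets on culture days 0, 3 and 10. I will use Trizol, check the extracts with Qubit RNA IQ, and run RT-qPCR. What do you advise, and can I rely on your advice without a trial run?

Taken at face value, a weak day 0 signal could make degraded RNA look like low receptor expression. IQ can miss severe degradation in these islets, and limited evidence ties that to poor amplification.

Without a trial, you can presume day 0 degraded until tested, screen everything by electrophoresis, exclude failures and use day 3 as a workable start. Trusting IQ alone or setting an integrity cut-off requires testing against raw reference-gene Ct, with degraded samples included.

Book a Bioanalyzer, and compare days 3 and 10 once both show adequate, similar integrity.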